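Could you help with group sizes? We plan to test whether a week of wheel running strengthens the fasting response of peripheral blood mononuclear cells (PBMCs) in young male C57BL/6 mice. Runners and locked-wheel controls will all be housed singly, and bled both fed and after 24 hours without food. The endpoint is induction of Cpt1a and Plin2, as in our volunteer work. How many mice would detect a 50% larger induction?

Single housing is the usual objection, but it applies to both groups, so it won't be confused with running.

What concerns me is that your calculation starts from an effect known in a different species. A shared stimulus doesn't guarantee a shared readout, and if the starting effect is absent, no amount of replication will reveal a 50% increase in it.

Here the assumed effect is a rise in two PPARα targets. In mouse PBMCs after a 24-hour fast, Cpt1a can show no clear rise and Plin2 can fall. Nobody knows why. You might conclude that neither group responded, or read a deeper Plin2 drop in runners as a weaker response. Switching to Slc25a20 is unlikely to help, as it too can stay flat.

Build the experiment around repression of the SREBP-1 pathway, expecting Srebf1, Insig1 and Scd1 to decrease. Results from other labs are mixed, so confirm this in a pilot under your housing conditions. Take fed blood two hours after lights-on, then bleed the same mice at that hour about a week later, after the fast. Look for β-hydroxybutyrate near 1 mM to verify fasting independently. For each gene, subtract fed ΔCt from fasted ΔCt; repression gives a positive ΔΔCt and a fold change below one. If that holds across the group, decide how much additional repression would matter, and calculate your group size from that difference and the pilot's standard deviation of ΔΔCt.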